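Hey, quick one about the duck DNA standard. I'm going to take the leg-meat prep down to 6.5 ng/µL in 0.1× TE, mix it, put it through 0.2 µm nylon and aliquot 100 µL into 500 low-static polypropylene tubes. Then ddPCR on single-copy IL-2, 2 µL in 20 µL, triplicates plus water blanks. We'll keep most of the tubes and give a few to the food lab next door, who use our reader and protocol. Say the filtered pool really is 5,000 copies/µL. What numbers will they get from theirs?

I'll start with what goes into a well. Two microlitres at 5,000 copies/µL is 10,000 copies in 20 µL, or 500 copies/µL of reaction. With droplets of roughly 0.85 nL, about 35% should be positive, comfortably within range. A haploid duck genome weighs roughly 1.2 pg, so 6.5 ng/µL also fits that copy number. Nylon can bind DNA, but the 5,000 applies after filtration, so any loss there is already counted.

Could their few tubes differ from the rest? Each holds about 500,000 copies, so random sampling gives a variation of only about 0.14%. To matter, unevenness would have to reach several percent, which would take poor mixing or viscous clumps of very long DNA. This is a dilute, mixed and filtered solution, and dissolved DNA won't settle during dispensing, so I don't expect that. A slightly short fill changes the volume but leaves the concentration alone.

I also wonder about loss to the tube walls. Each tube contains 650 ng, so a 5% drop would mean losing over 30 ng. That is unlikely on polypropylene in low-salt buffer, and wall losses mainly trouble much more dilute standards.

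That leaves ordinary measurement scatter. Counting statistics contribute roughly 1.5% per well, and pipetting 2 µL adds a few percent. Since they share the reader and protocol, I see little reason for a systematic offset.

So I expect them to get about 500 copies/µL on the reader, which is 10,000 per reaction and about 5,000 copies/µL in the tube after the tenfold correction. As a rough estimate, their triplicate means should mostly fall between 4,750 and 5,250, matching the tubes you keep, with water blanks at or near zero.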